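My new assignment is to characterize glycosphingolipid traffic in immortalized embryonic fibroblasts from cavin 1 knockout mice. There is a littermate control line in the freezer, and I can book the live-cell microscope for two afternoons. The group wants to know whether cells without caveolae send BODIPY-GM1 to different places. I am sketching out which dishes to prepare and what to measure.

The detail that matters is that these cells lose caveolae through cavin 1, while the effect I know concerns caveolin 1 deletion. In some immortalized mouse fibroblasts, that deletion leaves 15-minute uptake looking normal but causes late endosomal or lysosomal buildup after hours of glycosphingolipid loading. A quick pulse could therefore miss something here too. Whether cavin 1 loss does the same remains open, and the caveolin result itself depends on which lab reports it, so I need to look for myself.

I will give both lines 5 µM albumin-complexed BODIPY-GM1 for 3 hours at 37 °C, wash, and chase warm for 1 hour. Parallel dishes will cover binding on ice and 15-minute uptake. I will image live with 20 nM LysoTracker Deep Red and score each cell's overlapping fraction of probe under coded names. If I can borrow a caveolin 1 knockout and its control, I will include them.

The first afternoon goes to this pilot. I will spend the second repeating the long load if comparably labeled knockouts show extra overlap only late.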